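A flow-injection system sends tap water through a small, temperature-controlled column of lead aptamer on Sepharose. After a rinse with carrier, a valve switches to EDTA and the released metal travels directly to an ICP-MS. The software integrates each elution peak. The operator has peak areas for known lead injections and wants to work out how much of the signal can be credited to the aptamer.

Let M be the mass injected. Suppose a fraction S reaches the elution peak through sequence recognition, and a fraction B through binding to backbone and support. The calibrated peak contains M(S + B), so percentage recovery is R = 100(S + B).

One peak cannot separate these terms. A matched poly-T column gives approximately 100B, so S ≈ (R on aptamer − R on poly-T)/100. This is only a rough guide, because the sites compete for lead.

Removing salt from the carrier seems likely to protect S, but it leaves B large. Those same nonspecific sites also retain cadmium and cobalt, which subtraction cannot physically remove. It follows that the carrier itself must make B small.

Use 5 mM MgCl₂ alone, at pH 6.0 and 4 °C, for equilibration, injection and rinsing. Magnesium probably occupies the background sites, although that is unproven. For a 30 mg bed, rinse with 5 mL. Elute at room temperature, allowing about 5 mL of 1 mM EDTA under continuous flow.

Look for R near 80 on aptamer and 10 on poly-T, and confirm that cadmium and cobalt mostly leave before the valve switches.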